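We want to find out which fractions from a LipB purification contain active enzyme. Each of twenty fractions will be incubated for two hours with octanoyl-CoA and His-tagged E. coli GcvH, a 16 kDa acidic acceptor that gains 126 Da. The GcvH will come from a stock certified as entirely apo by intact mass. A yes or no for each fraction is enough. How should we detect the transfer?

Most people would worry that the acceptor was already modified by its expression host, but your certified stock disposes of that.

I would look instead at the kind of protein receiving this very light group. Short, acid-rich chains take up SDS poorly, which makes their weight an unreliable guide to their migration. A calculation for GcvH predicts an imperceptible step upward, and believing it could send you into twenty chromatography runs for a question that a couple of gels can answer.

Octanoyl-GcvH actually runs visibly ahead of apo-GcvH on ordinary 12% SDS-PAGE, and more distinctly than on a 12% native gel. That is an observed property, with no established explanation. Stop each incubation by adding SDS loading buffer to 1×. Using product made with a known active LipB, first check that your running conditions split a mixture of the two forms. Include an apo lane on every gel, and load the fractions alone too, so that a contaminant isn't mistaken for product. Score a fraction as active when a new band appears just below apo-GcvH.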